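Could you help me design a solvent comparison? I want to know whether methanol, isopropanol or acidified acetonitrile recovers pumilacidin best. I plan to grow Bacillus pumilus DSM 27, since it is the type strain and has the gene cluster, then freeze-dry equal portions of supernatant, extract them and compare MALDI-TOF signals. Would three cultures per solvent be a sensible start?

Starting from the type strain's broth is the natural choice, but it would leave you nothing to rank. DSM 27 shows no pumilacidin by MALDI-TOF despite its cluster. Even producers give only weak pumilacidin signals in supernatant, and you could end up scoring bacillibactin at m/z 883.4, 905.4 and 921.4.

Obtain a B. pumilus strain with chemically demonstrated production. Grow it next to DSM 27 in Landy medium at 30°C, sampling cells and supernatant from each flask at 24 and 72 hours. For a baseline extract, vortex a loopful of cells for 15 minutes in 50 μl of 50% acetonitrile containing 0.1% trifluoroacetic acid, then centrifuge. Measure both fractions and verify the pumilacidin peaks by fragmentation. A blank from DSM 27 beside a positive producer is no reason to alter the extraction.

Then harvest three independent producer cultures at the better time point, and split each into equal pellets, one per solvent. Add the same internal standard to every extract, and run your comparison on those.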